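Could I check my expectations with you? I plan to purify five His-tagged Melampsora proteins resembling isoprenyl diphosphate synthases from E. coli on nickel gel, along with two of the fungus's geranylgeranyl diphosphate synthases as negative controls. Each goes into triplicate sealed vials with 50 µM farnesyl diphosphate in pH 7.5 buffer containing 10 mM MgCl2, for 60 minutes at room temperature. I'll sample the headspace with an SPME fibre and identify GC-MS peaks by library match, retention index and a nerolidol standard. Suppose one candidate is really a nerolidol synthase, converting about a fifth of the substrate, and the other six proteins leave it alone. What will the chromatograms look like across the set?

Headspace SPME works best for volatile, hydrophobic compounds such as terpene hydrocarbons, and reading a peak as an enzyme product assumes that the substrate is stable. Both points need checking here, because nerolidol is an alcohol and farnesyl diphosphate is an allylic ester that can ionise unaided.

Solvolysis, assisted by Mg2+, yields nerolidol with some farnesol and farnesenes. Neither a library match nor the standard could distinguish that nerolidol from the enzyme's. However, the reaction is fast mainly with acid, heat or Mn2+. At pH 7.5 and room temperature for an hour, a rough estimate is well under 1% conversion, or a few tenths of a micromolar at most. The synthase makes about 10 µM. Background would have to reach several percent to blur the comparison, which is unlikely with sound substrate and no prolonged heating during extraction.

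Nerolidol is less volatile than sesquiterpene hydrocarbons, but it is hydrophobic and partitions well onto common fibres. At 10 µM, about 2 µg/mL, even inefficient recovery gives an ample signal. Phosphatase carried over from E. coli could also release some farnesol, but this separates from nerolidol and would not mimic the result.

The true synthase should therefore give one dominant peak in all three vials, matching nerolidol in spectrum and retention index, most likely the (E) isomer. Small farnesene peaks may accompany it through side reactions or dehydration in the injector. The other four candidates and both geranylgeranyl diphosphate synthases should look essentially blank, with at most similar traces of nerolidol or farnesol, roughly tens of times smaller or less. The active protein should be obvious, and a no-protein vial would show how much of any trace comes from the substrate.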